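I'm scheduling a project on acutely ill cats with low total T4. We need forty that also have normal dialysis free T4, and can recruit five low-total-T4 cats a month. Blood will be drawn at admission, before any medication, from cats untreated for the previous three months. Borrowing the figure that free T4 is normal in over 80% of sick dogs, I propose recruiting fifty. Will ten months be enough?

Drug suppression is the usual worry with thyroid results, but sampling untreated cats takes care of that.

I'd look harder at the yield, which was calculated for a whole population and is being applied to its low end. When two measurements move together, those who pass the first supply a disproportionate share of the passes on the second. Exclude them and the yield drops.

The canine 80% includes animals with normal total T4, and you will recruit none of those. For sick euthyroid dogs with low total T4, the planning range is 41% to 97%. Laboratories disagree for unknown reasons, and the proportion can shift greatly with measurement conditions. For cats this is only grounds for suspicion, but those extremes would mean recruiting about 42 to 98 animals, over nine to twenty months. You could reach your deadline with half a cohort.

Before fixing the calendar, ask your laboratory how often dialysis free T4 is normal in sick euthyroid cats with low total T4, using its present kit and feline reference interval. Get actual counts, including high results, which sick cats can also have. If it has none, treat your first recruits as a pilot, with one admission sample each, one laboratory and one thaw. Put an exact binomial interval around the yield and schedule from its lower end. Leave time for retesting after recovery too, since low free T4 during illness doesn't establish hypothyroidism. The canine interval, two to four weeks after discharge, is a reasonable starting point.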